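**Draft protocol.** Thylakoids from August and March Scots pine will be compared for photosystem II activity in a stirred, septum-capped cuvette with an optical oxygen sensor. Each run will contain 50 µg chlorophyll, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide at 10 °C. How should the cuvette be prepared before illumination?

**Comments.** This assay follows a pool that the sample can drain as well as fill. Any sensor of that pool, however accurate, understates the inflow by whatever drains away.

Pine thylakoids draw on dissolved oxygen in the light despite both acceptors, especially in early spring. In air, expect a curtailed August rise and a falling March trace, exaggerating the seasonal loss. The remedy is to withhold oxygen. It comes from Clark electrode work, so verify it in your cuvette.

1. Bubble nitrogen through a vented septum until the sensor settles at zero.
2. Add thylakoids in darkness and purge back to zero. This takes 8–10 seconds in a small electrode chamber, but allow for your sensor's lag.
3. Stop the gas, seal without bubbles and illuminate for 60 seconds.
4. Report the early slope as a net rate, and run matched aliquots in air, which should read lower.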